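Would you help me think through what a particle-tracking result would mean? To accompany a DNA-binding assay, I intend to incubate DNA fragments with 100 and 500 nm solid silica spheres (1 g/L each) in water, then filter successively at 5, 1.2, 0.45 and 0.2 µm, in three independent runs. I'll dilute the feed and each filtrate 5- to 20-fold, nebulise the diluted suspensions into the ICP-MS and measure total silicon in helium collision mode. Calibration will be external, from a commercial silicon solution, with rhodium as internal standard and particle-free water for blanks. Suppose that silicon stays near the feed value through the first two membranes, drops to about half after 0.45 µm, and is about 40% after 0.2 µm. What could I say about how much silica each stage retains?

I first wonder whether undigested spheres give the same signal per unit silicon as the dissolved standard, since rhodium wouldn't correct incomplete atomisation. But 500 nm spheres travel easily in micrometre-sized aerosol droplets and should vaporise essentially completely. Serious losses generally begin around a micrometre or above. Also, with equal starting masses, a fall to half is just what equal response and removal of the larger spheres would give.

Dissolved silica would pass every membrane, but its solubility is roughly 0.1 g/L against a 2 g/L feed. That is about 5% at most near neutral pH, and probably less during a short incubation, so it can't explain the remaining 40%.

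After correcting for blanks and dilution, with readings in the calibrated range and similar volumes recovered, I can take the differences as retention. The 5 and 1.2 µm membranes retain little, the 0.45 µm stage retains about 50% of the feed (1 g/L), and the 0.2 µm stage retains another 10% (0.2 g/L, or a fifth of what reaches it). About 40% passes through. This fits removal of the 500 nm spheres at 0.45 µm and passage of most 100 nm spheres, although total silicon doesn't itself identify sizes.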